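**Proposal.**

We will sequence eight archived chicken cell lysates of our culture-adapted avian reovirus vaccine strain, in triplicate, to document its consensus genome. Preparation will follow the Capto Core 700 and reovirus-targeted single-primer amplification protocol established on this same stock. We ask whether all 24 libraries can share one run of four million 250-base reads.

**Review.** The replication depends on a yield carried over from protocol development, and such figures mislead when the new samples differ from the old in composition. With this method, an adapted strain can give over half viral reads, possibly through higher titer, while field isolates typically give 1–5% and need host rRNA depletion before reverse transcription to pass 50%.

Here, however, the samples are the adapted stock itself, so the established yield applies. At 50% viral, with two-thirds of reads passing filters, 200× depth takes about 56,000 reads per library. The run offers roughly three times that. Keep the triplicates, use resin and amplification as written, and pool all 24 together.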